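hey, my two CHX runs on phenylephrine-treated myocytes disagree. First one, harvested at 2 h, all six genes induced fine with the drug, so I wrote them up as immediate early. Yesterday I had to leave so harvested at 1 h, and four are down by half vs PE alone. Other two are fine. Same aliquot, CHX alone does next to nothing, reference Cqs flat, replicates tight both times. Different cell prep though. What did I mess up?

Probably nothing. My best bet is the harvest time, and those four are probably second phase genes, needing new protein for full induction. They can be inhibited at 1 h yet catch up by 2 h, even when CHX alone does little. The likely reason is that CHX stabilises mRNAs, activates stress kinases and prevents transcriptional shutoff, so RNA keeps accumulating and hides the early shortfall. Immediate early genes are often superinduced by 2 h, so merely matching PE alone then is weak evidence.

Calculate inhibition at each time as 1 − (both − vehicle)/(PE − vehicle), using linear values, and see whether subtracting CHX alone instead of vehicle in the numerator changes the call. As working cutoffs, below 20% from the first rise is immediate early, 20 to 80% early on is probable second phase even if it catches up, and above 80% with no effect of CHX alone is clear second phase. Your other two still look immediate early.

The other real candidate is the prep, since density, fibroblast content and time out of serum all affect the PE response, and you changed prep and time together. Less likely, if you were rushing, a different CHX pretreatment could have contributed, so check your notes. The flat references, tight replicates and two unaffected genes argue against bad RNA or general toxicity.

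To settle it, run vehicle, PE, CHX and both on a single prep, harvesting at 30 min, 1 h and 2 h. Keep your doses and fix the pretreatment at 30 min. If the dip appears at 1 h and is gone by 2 h, it's timing. If both times agree, suspect the prep. Either way, confirm on another prep or two. A ten-minute puromycin pulse in spare wells, followed by an anti-puromycin blot, will verify the block.

If it's still ambiguous, use intronic primers on DNase-treated RNA with no-RT controls, which separates transcription from mRNA stabilisation. You can try that on your leftover RNA now. Meanwhile, change the write-up for those four to "CHX-resistant at 2 h but partly inhibited at 1 h, probably second phase, pending a repeat".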